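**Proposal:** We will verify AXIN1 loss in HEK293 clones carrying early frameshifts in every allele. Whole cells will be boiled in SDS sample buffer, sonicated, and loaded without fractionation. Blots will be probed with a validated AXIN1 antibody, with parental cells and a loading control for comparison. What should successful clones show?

**Review:** This measures an endogenous protein in a line whose viral passenger can move it around. E1B-55k can sequester AXIN1 with APC, DVL2 and tankyrase in a perinuclear aggregate that mimics a giant destruction complex. Observations differ between labs, so localization work calls for a check by co-staining and knockdown.

To mislead, however, the aggregate needs a question that depends on where AXIN1 sits. You are asking whether it exists, and your denatured whole-cell sample includes aggregated and dispersed protein alike.

Expect a full-length band in the parental lane and none in successful clones, with comparable loading. Run the blot as written and read it in the usual way.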